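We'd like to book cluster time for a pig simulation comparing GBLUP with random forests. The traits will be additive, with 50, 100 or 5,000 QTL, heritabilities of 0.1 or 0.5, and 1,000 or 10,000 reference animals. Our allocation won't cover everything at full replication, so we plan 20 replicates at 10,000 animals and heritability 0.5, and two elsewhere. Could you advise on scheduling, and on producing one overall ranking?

Before scheduling, notice that your scenarios range from a few strong causes to thousands of faint ones. Methods that select predictors respond to that change, and methods that weight them uniformly hardly do. An average over such a range can conceal a reversal.

Here the forest is the selective method, probably benefiting when several large QTL dominate, and GBLUP is the uniform one. A pooled ranking would be likely to declare GBLUP the winner and bury the exception. Two replicates would also give you little chance of establishing a modest difference in the cells where it is most expected.

Those cells are the small, noisy ones. With about 50 QTL, a tuned forest can beat GBLUP on a purely additive trait, and experience with livestock simulations is that 1,000–2,000 animals and a heritability of 0.1 favour it. Please move replication there, which is also cheaper per run. We suggest one separate tuning replicate and about 20 evaluation replicates for each QTL number at 1,000 animals, with both models fitted to identical data. Spend what remains on the large reference sets. In place of an overall ranking, report paired accuracy differences and standard errors for each scenario, plotted against QTL number. Expect the forest to slide as QTL increase, and GBLUP to remain nearly flat.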